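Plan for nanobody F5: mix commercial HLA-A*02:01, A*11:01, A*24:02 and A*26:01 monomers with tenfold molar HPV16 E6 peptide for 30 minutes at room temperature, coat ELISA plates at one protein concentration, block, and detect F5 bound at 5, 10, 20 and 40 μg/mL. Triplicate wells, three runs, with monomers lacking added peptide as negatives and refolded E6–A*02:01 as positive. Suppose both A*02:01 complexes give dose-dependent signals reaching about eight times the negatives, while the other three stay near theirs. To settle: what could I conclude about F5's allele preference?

F5 would show a clear, E6-dependent preference for A*02:01 among the four preparations tested, with no detectable binding to the A*11:01, A*24:02 or A*26:01 preparations up to 40 μg/mL.

The signal rises with dose and reaches about eight times that of the same monomer without added peptide, so F5 is not simply binding the A*02:01 heavy chain or β2-microglobulin. The refolded complex gives the same response, which supports recognition of properly assembled E6–A*02:01 and shows that the short loading step worked for that allele.

Could unequal coating produce this pattern? These monomers are nearly the same size, share β2-microglobulin and most of their heavy-chain sequence, and are coated at one concentration. They might adsorb somewhat differently, which would matter when ranking two similar positive signals. Here, however, all three other alleles would have to coat many times less efficiently than both A*02:01 preparations. Even with half as much antigen on the plate, an equally well recognised complex should give a clear dose response above its own negative. Coating differences are therefore not a plausible explanation for three flat curves.

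The result can be reported as selective recognition of E6 presented by A*02:01 under these loading conditions. That selectivity covers both the allele's ability to present the peptide and F5's recognition of the resulting complex.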